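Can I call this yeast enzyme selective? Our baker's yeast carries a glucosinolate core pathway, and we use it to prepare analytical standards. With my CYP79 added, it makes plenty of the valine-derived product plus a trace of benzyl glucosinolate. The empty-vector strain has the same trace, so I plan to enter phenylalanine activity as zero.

Enter it as unresolved. An active CYP79 can wipe out host background, in which case your enzyme would be making that whole trace. The evidence is limited and comes from leaves, so check your yeast. Express a comparably active CYP79 that does not accept phenylalanine, changing nothing else. If its trace vanishes while yours stays, suspect weak activity and assay oxime formation in microsomes with phenylalanine alone. Show your raw amounts next to both controls, subtracting neither, and state which downstream genes you used, because others could give a different profile.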